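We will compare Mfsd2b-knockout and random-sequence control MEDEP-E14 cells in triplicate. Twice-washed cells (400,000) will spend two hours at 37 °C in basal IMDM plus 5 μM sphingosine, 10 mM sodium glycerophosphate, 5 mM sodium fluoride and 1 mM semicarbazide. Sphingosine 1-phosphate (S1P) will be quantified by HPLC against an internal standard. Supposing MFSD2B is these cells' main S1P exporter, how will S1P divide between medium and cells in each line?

Sphingosine should enter both lines readily and be phosphorylated by sphingosine kinase. The resulting S1P could be dephosphorylated or cleaved, but glycerophosphate and fluoride limit phosphatase activity, while semicarbazide inhibits the lyase. Fluoride can also slow glycolysis and reduce the ATP available for synthesis. That might lower the total yield, but it should affect both lines similarly and is unlikely to decide where the S1P ends up.

The next step matters more. MFSD2B can move S1P outward across the plasma membrane, but the molecule still has a long hydrocarbon chain, and efficient release depends on an acceptor such as albumin or apoM-containing HDL. Two washes remove nearly all the serum carriers, basal IMDM contains no protein, and none of your listed additives replaces them. S1P reaching the outer leaflet will therefore mostly stay there or return inside. When you separate cells from medium, it goes into the pellet, where extraction and HPLC cannot distinguish it from S1P that was never transported.

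The small amount that does escape could also stick to the plastic, a loss that an internal standard added afterwards cannot correct. This would further weaken the medium signal, although it is secondary to the lack of release.

As written, I expect nearly all the S1P to be cell-associated in both lines, with little or none detectable in the medium and little difference between knockout and control, even if MFSD2B is the main exporter. Add fatty-acid-free BSA, roughly 0.1 to 1%, throughout the incubation, and include a cell-free BSA blank. If your sphingosine stock is already complexed with BSA, check how much that contributes. With enough acceptor, control cells should release a substantial share of their S1P, while knockouts should release very little and retain more.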